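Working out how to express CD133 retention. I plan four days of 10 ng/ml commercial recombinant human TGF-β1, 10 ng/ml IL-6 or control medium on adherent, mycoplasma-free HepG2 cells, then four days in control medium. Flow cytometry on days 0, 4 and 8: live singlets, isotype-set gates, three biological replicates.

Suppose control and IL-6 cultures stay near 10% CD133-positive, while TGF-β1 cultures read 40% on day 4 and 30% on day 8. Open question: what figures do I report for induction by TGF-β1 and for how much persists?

Let's put the baseline on the board first. About 10% of cells are positive without treatment, so the part attributable to TGF-β1 is 40 minus 10 on day 4, and 30 minus 10 on day 8. Dividing 30 by 40 would give 75% retention, but that would credit the treatment with positives we would have had anyway.

Could impurities or stress from the preparation explain the rise? At 10 ng/ml of a purified commercial protein, even a few percent impurity amounts to only a fraction of a nanogram per millilitre, and it would have to quadruple the positive fraction. That is much less plausible than ordinary signalling at a standard dose in responsive cells. The flat IL-6 result argues against a general effect of adding recombinant protein, although it cannot vouch for the TGF-β1 vial, and live gating limits artefacts from dying cells. A receptor inhibitor would test the mechanism, but we don't need one to report these figures.

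We should also be careful about what persists. Over four days, cells can divide, die or change state, and existing CD133 takes time to turn over. Those processes affect the explanation, but our population measurement stands as long as we don't claim that the same cells stayed positive or that the change is permanent.

We report that TGF-β1 raised the CD133-positive fraction from about 10% to 40% on day 4, an induction of 30 percentage points, or fourfold. Four days after withdrawal it was 30%, still 20 points above the matched control, or threefold. Retention is therefore 20 divided by 30, so about 67% of the induced increase persists. We calculate this for each replicate using its same-day controls, and report that IL-6 produced no detectable induction.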